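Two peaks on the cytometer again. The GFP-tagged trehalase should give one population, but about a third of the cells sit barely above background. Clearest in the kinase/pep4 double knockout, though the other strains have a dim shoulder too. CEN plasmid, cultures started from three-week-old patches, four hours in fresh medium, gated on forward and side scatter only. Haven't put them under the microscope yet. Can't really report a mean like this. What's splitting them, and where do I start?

Most likely the dim cells are dead or have lost the plasmid. I'd bet on dead or still-dormant cells, because pep4 mutants survive starvation poorly and four hours won't dilute out the casualties from a three-week-old patch. CEN loss commonly adds a dim shoulder even under selection, and becomes the favorite if your medium was nonselective.

Start by adding propidium iodide at about 2 µg/mL to an unfixed sample, alongside untagged and heat-killed controls. If the dim cells stain, they're dead. If not, plate about 200 cells on YPD and replica plate to selective medium. A plasmid-free fraction near a third would explain the peak. Take five minutes at the microscope too, looking for unbudded cells and vacuolar GFP.

For the next run, use three fresh transformants per strain, grow overnight in selective medium, and keep them in log phase for at least six to eight doublings. Gate on singlets and live cells, then report the median.

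If live, growing, plasmid-bearing cells still split, the difference may be real, since trehalase expression responds to stress and growth state. Integrate the tag to confirm it, and meanwhile report the percentage positive and the median of that population.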